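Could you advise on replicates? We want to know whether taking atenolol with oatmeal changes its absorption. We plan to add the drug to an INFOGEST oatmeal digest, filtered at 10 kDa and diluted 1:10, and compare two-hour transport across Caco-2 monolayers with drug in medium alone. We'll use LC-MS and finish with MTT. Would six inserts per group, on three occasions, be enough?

Before counting inserts, notice that only one group receives a mixture that could harm the cells doing the measuring. Such harm gets credited to whatever you meant to test, and replication only makes the error more convincing. Yeast given both mating pheromone and sorbitol often die, for reasons unknown, and the dead cells make two signalling responses look mutually exclusive.

Your digest could similarly produce a false food effect. If it loosens the monolayer, atenolol will slip through, and oatmeal will seem to promote absorption. Excluding dead cultures won't rescue you, because 10 kDa filtrate at 1:10 can sharply lower transepithelial resistance while MTT stays normal. Not every laboratory sees this, so test it on your cells.

Spin the clarified digest through a 3 kDa membrane at 4,000 × g for 60 minutes at 4°C, and keep the 1:10 dilution. Add an identically processed water digest. In a two-hour pilot, require viability and after-to-before resistance ratios of at least 80% of medium-only controls, diluting further if necessary. Then use the variation between independent runs under those conditions to choose your replicate number.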